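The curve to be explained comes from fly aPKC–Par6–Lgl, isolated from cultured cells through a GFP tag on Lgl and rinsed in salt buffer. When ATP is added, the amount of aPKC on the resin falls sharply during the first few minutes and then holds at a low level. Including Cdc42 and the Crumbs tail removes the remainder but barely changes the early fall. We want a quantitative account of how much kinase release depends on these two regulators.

Begin with the last phosphate transfer before lysis, which leaves ADP in the kinase. During nucleotide-free handling, ADP can escape without being replaced, while the proteins stay together. Let P be the fraction that still holds it.

Empty kinase binds ATP freely and is released with rate constant k. Occupied kinase must wait for ADP to leave and is released with a much smaller constant s. Adding the populations gives

F(t) = P·exp(−st) + (1 − P)exp(−kt).

When st is small, this becomes

F(t) = P + (1 − P)exp(−kt).

Thus the early drop, 1 − P, roughly measures how much kinase the preparation emptied. Regulators that increase s can act only on the remainder, so they look nearly dispensable. To see their full effect, we must drive P toward one by restoring ADP.

Transfer the resin into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Give half 10 µM ADP and leave half without. Increase the loading time until ATP-only release reaches its minimum. A later nucleotide-free rinse would lower P again, so avoid it.

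Challenge each half with buffer, 100 µM ATP, regulators, or ATP with regulators. The regulator mixture is 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide. Also try each regulator individually, and substitute AMP-PNP for ATP to ask whether binding is enough. Since free ADP competes with ATP, fix their ratio in all loaded reactions.

Collect samples from zero to 15 minutes at 16 °C. Calculate F as the aPKC-to-Lgl ratio divided by its starting value, and fit the second equation. The derivation predicts that loading raises the ATP-only plateau and that ATP with both regulators brings it near zero. If loading changes nothing, consider lost partners, membranes or phosphatases.

These curves report occupancy only indirectly. They can show regulated, ATP-dependent disassembly of ADP-loaded complex, but proving accelerated exchange requires measuring ADP dissociation itself.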